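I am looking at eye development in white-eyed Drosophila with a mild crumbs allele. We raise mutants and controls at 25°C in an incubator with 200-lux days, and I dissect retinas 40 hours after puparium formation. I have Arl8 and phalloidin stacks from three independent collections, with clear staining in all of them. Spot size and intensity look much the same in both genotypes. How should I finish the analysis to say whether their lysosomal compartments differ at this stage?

Go ahead with a standard comparison of the images you have. Incubator brightness matters when you look for the early Arl8 change in adults with this allele. That change probably depends on light-driven rhodopsin turnover, so it calls for 12-hour days at 2,100–2,500 lux with dark nights. Your retinas come from 40-hour pupae, which have not yet built mature, rhodopsin-filled rhabdomeres. There is no such turnover for brighter lamps to drive, and no reason to repeat the collections.

Code the files so that you are blind to genotype. Draw regions using phalloidin, choose comparable depths, and apply one spot-detection rule throughout. Average size and intensity for each pupa, then express those values relative to the controls from the same collection. Estimate the genotype difference with a confidence interval, accounting for collection and treating pupae as the replicates.

If the interval is narrow and includes no difference, report that Arl8 compartments are not detectably altered at 40 hours. State how large a change the interval excludes, and keep the conclusion to that developmental stage.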